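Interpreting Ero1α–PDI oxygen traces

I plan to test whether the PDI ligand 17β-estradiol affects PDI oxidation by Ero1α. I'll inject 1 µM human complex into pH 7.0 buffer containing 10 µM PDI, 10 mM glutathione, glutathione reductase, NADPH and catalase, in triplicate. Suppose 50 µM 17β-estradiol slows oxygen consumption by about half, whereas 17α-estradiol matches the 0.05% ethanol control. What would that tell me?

It would show that 17β-estradiol stereoselectively inhibits Ero1α-driven PDI oxidation by about half at 50 µM, most plausibly by binding PDI.

Oxygen consumption tracks this reaction because glutathione, the reductase and NADPH keep PDI reduced. A hydrophobic compound might disable Ero1α nonspecifically, but 17α-estradiol is about equally hydrophobic, differs only in configuration at C17 and does nothing, which argues strongly against that. The ethanol control accounts for the solvent. Direct inhibition would require a separate stereoselective site on Ero1α, whereas PDI is already known to bind 17β-estradiol in the substrate-binding region where Ero1α docks. Interference with that docking is therefore the reasonable interpretation, although the traces measure turnover and not binding itself.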